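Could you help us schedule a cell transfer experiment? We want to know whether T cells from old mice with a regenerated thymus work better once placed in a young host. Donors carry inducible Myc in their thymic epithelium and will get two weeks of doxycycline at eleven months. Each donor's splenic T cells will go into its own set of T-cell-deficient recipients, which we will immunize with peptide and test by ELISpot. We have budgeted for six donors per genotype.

Build the schedule around finding suitable donors. Expect about two of every three induced mice to show no regrowth, even with normal reporter signal. Six chosen by genotype might supply only two of the kind you want.

1. Start eighteen transgenics at the very least, and more if you can, since eighteen yields six only on average. The supporting data are sparse, so let your first batch set later numbers.
2. Leave three to six months for regrowth and naive T-cell export.
3. Calibrate ultrasound in extra young, aged and induced mice. Image the depilated upper chest transversely at about 40 MHz, with the animal anesthetized and supine. Regress thymic cell counts on volume and place the dividing line at 1.5 times the aged-control mean count.
4. Scan all candidates before transfer and record four donor classes: enlarged, unenlarged, doxycycline-treated littermate and young. As your donors are unchallenged, you can verify thymic counts at harvest. Measure splenic naive T cells too, because recovery there may be partial.
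5. Compare the enlarged class with both other aged classes, treating each donor as one replicate. Include donor health, the regrowth frequency and the result for all transgenics combined.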